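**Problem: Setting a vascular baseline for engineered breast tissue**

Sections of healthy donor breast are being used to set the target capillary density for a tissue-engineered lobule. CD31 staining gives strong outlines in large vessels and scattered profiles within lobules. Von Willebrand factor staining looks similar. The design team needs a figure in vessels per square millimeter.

**Action:** Add CD36 before fixing the target. Unlike carcinoma vessels, which are usually CD31-positive and CD36-negative, most healthy lobular capillaries may show CD36 and neither of your markers. Your stains could agree and both undercount.

Co-stain CD36 and CD31 on one section and exclude adipocytes. Verify CD36-only profiles by their laminin sheath, single-file red cells and continuity with CD31-positive vessels. Count vessels with either marker once, together with their pericytes, and divide by intralobular stromal area. Findings vary between laboratories, so measure how many vessels CD36 adds in your donors.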